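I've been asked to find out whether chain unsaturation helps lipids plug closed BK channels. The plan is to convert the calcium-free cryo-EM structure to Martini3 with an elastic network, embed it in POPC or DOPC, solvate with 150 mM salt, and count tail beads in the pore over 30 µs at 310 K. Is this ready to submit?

I'm asking about one functional state while tying the model to its starting coordinates. If reaching that state takes a rearrangement, a tethered model may never arrive, and its averages will describe something else.

In atomistic simulations, calcium-free BK usually narrows, loses its cavity water and admits tails. In Martini3 it can stay wet, possibly because the network prevents the narrowing. I could find hardly any tails in either membrane and wrongly decide that neither lipid plugs it. Hydration can also decide whether composition matters: the gap between POPC and POPE:POPS nearly disappears in a dry pore. For unsaturation, that's only a suspicion.

So it isn't ready. Each membrane needs a water-excluded condition beside the wet one. I'll delete the cavity water and add a repulsive sphere acting only on water, centred on a ring of pore-lining backbone beads. Starting from a 1.1 nm radius, I'll tune it until only the cavity stays dry. Both conditions get backbone restraints of about 1 kJ/mol/nm², since the sphere won't follow the protein. I'll count water along with tails and report the POPC–DOPC difference separately for wet and dry pores.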